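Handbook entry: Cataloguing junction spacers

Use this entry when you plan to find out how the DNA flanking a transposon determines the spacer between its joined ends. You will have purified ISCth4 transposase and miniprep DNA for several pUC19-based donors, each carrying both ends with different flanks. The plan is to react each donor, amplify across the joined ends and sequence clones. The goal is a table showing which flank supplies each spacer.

The table requires real junctions. ISCth4 detectably joins ends on linear donor but not on the same plasmid supercoiled, so uncut minipreps could leave you cataloguing PCR background. The cause is unsettled, and the evidence covers one donor and cut site, so verify each construct.

1. Cut each donor once before adding enzyme, avoiding the ends, flanks and amplified stretch. ScaI suits donors with one such site.
2. Incubate 500 ng with 500 nM transposase in 100 μl containing 5 mM magnesium acetate for 18 hours at 37°C. These conditions suffice, though they may not be optimal.
3. Include active enzyme with linear one-end donor, and inactive enzyme with linear two-end donor, to reveal background.
4. Amplify 5 μl of stopped reaction for 35 cycles with primers facing outward through the ends, because joining is inefficient.
5. Clone the band equalling both primer-to-end distances plus a short spacer. Sequence about two dozen colonies, since most may not be junctions.
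6. Match spacers to flanks, and enter only verified junctions in the table.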